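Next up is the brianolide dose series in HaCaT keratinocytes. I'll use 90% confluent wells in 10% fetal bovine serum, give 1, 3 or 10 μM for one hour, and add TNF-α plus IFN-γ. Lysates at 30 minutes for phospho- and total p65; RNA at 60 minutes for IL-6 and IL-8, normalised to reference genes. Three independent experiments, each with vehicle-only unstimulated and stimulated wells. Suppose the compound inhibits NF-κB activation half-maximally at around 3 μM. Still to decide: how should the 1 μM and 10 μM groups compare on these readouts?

The 10 μM wells should show clearly lower phospho-p65 relative to total p65, and less IL-6 and IL-8 mRNA, than the 1 μM wells. Assuming a simple inhibition curve with a slope of one, roughly 75% of the stimulated increase in NF-κB activation should remain at 1 μM and roughly 25% at 10 μM. Total p65 should stay about level.

The transcripts should follow the same order, though not necessarily the same percentages, because other transcription factors and mRNA stability also contribute. Express each response relative to the interval between unstimulated and stimulated vehicle wells within its own experiment.

Could cell damage imitate this? Total exposure is only 90 to 120 minutes in nearly confluent, serum-fed cultures, and both readouts are normalised internally, so simple cell loss would largely cancel. It would take rapid, severe injury to produce this drop, and nothing here suggests that. Expect mild inhibition at 1 μM and strong but incomplete inhibition at 10 μM.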